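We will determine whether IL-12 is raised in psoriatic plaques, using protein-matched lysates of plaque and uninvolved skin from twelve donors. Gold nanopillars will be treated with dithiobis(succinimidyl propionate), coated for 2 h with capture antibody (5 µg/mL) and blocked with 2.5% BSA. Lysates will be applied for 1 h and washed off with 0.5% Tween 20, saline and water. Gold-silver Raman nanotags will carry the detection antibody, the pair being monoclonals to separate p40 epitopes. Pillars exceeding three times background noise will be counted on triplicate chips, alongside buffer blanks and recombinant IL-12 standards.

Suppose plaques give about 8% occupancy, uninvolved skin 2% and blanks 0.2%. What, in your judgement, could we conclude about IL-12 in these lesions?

A sandwich assay counts any molecule that carries both antibody epitopes. IL-12 is a heterodimer of p35 and p40, but p40 also pairs with p19 to form IL-23 and is secreted on its own. With both antibodies directed at p40, all of these forms can produce a positive pillar. Recombinant IL-12 standards will give a good calibration curve without making the assay specific for IL-12.

The signal itself would be convincing if consistent across donors. Both tissues are well above the blank, and subtracting it gives 7.8% against 1.8%, a little over fourfold. At these low occupancies, counts should be nearly proportional to captured protein.

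The difficulty is in assigning that rise. IL-23 is a central driver of psoriasis and is expected to be elevated in plaques, so IL-23 and free p40 could account for the entire difference while IL-12 stayed level or even fell. More donors or chips would not separate these possibilities.

You could therefore conclude that total p40 is roughly fourfold higher in plaques, but you could not say whether IL-12 is raised. To answer that, replace one antibody with one against p35 or the intact p70 heterodimer, and confirm that recombinant IL-23 and free p40 read as blank. A parallel p19/p40 assay would show how much IL-23 contributes.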